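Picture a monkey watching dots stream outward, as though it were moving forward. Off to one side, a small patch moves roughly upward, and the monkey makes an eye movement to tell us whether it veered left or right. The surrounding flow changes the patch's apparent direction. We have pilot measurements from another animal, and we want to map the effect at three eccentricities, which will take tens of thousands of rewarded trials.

Now, which answer gets the juice? Pay for physical direction, and you teach the monkey to correct its illusion. Pay for every ambiguous trial, then? It still misses the others mostly in one direction, so correcting still helps. Coin flips and withheld rewards fail likewise. Within weeks, you can lose much of your effect.

So we move the dividing line to where the monkey sees vertical. We train without flow until choices are unbiased, keep those trials interleaved, and write:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

That's a cumulative normal over direction x, with lapses λ and noise S_c. Every context shares the decision bias D. The perceptual term P_c is zero without flow, which lets us tell them apart.

Our pilot supplies priors and starting boundaries. Once each condition has appeared, we update after every trial, paying for "right" above the posterior mean of P_c and "left" below. We leave D out, or we'd subsidize a habit.

The track record is short, so simulate learners first, and check your own estimates for decline.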